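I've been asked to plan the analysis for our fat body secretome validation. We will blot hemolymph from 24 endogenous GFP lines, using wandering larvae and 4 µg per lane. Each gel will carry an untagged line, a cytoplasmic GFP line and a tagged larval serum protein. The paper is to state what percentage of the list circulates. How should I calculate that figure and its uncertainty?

Everyone will ask about cells bursting during bleeding, but the cytoplasmic GFP lane lets me judge that.

What bothers me is turning "fraction seen" into "fraction present". Those agree only if the method sees nearly everything. Otherwise the count is scaled down by an unknown factor, and error bars merely surround the wrong number.

Our serum protein is so plentiful that it says little about that factor. These blots can miss half or more of real circulating proteins, probably through misfolded fusions, lost tags and antibody background. I could report that 40% of the list circulates when all of it does.

The analysis therefore needs more stocks. I'll order at least five independently established hemolymph proteins, tagged like ours and covering similar sizes, abundances and processing. They get identical handling and scoring, and the blanks stay in the denominator.

With k of n detected, sensitivity is s = k/n, and its 95% Wilson interval is [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84). Two of five would give about 12–77%, so I can't promise a precise percentage. I'll report our confirmed count beside 24 × s, the yield expected if every candidate circulates. The rest will be listed as "not detected, inconclusive", including the highly expressed ones, since I can't assume that plenty of RNA means a visible band.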